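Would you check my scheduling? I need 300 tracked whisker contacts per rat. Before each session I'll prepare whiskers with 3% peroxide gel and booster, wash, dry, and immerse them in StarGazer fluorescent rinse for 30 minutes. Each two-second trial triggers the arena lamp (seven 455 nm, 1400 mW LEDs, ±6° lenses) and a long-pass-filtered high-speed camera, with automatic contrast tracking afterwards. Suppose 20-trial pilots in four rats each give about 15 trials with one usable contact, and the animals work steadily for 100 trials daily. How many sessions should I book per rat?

The pilots give 15 usable contacts per 20 trials, so I get 75 per full session, provided that late trials track as well as early ones.

Could the dye fade? A session delivers 200 seconds of light, against 40 in a pilot. If the roughly 10 W covers about 100 cm², that is around 20 J/cm² per session, or very roughly a few thousand excitations per dye molecule. Reasonably stable fluorescent dyes typically survive tens of thousands or more. Contrast would also have to fall below the tracking threshold before contacts were lost, and staining is renewed every session. I would compare early and late yields on the first day, but I don't expect a collapse.

I also wonder about repeated peroxide weakening the whiskers. A handful of 3% treatments may roughen them, but enough breakage to reduce the yield substantially seems unlikely.

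That leaves 300 divided by 75, or four sessions on average. Since four would leave a rat slightly short about half the time, I would book five sessions per rat, giving about 375 expected contacts, and drop the fifth for any animal that has already reached 300.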